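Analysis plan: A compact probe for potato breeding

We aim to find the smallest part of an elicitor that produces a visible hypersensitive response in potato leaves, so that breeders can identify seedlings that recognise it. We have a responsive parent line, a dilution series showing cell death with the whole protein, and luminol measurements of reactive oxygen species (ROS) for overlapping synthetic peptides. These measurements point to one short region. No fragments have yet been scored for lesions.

Lesion boundaries will be determined from purified fusions to His-tagged maltose-binding protein (MBP), with the carrier retained. Synthetic peptides will define ROS boundaries. A nonlethal peptide will not exclude a sequence, because a segment can trigger only ROS when free yet kill when fused.

We will compare the core, a version extended by four native residues at each end, and successive truncations. All will be applied at equal molarity, well above the whole protein's half-maximal concentration. Each leaf will carry the full-length fusion and identically purified MBP. Lesions will be recorded on days two through five in three independent experiments.

A segment will be classed as inactive at that dose only if its fusion has the expected mass and repeatedly matches MBP while a longer fusion kills. Other negatives will remain unresolved.

Support for this precaution is limited to one protein family, so we will also test the free core beside its fusion. If the free core kills reliably, mapping may proceed with peptides. Otherwise, breeders will receive the shortest active fusion, with its format and dose specified.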